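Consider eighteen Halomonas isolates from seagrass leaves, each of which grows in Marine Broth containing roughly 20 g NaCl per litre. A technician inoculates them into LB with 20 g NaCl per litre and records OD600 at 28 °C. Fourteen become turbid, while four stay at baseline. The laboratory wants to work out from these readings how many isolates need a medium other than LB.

Write the observed growth as G(m, s), where m is the base medium and s is the NaCl percentage. Each negative isolate has G(marine, 2) > 0 and G(LB, 2) ≈ 0.

A living inoculum, given enough time, grows when the base is adequate and s lies within its usable range. Blaming the base therefore requires knowing that 2% is within that range in LB. The marine culture cannot establish this, because the range moves with m, often upwards in LB. The absence of other sea salts may contribute, but that is unproven.

It follows that we must hold m fixed and vary s. Measure G(LB, 8), using 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. Most low-salt negatives turn positive there, which makes 8% the first choice and 2% the reserve.

To satisfy the premises, include a Marine Broth control, allow frozen cells 14 days, and confirm positives by repassaging.

The count to retain in marine medium is then the number with both G(LB, 2) ≈ 0 and G(LB, 8) ≈ 0. Even these have no demonstrated nutrient requirement until supplementation restores growth.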